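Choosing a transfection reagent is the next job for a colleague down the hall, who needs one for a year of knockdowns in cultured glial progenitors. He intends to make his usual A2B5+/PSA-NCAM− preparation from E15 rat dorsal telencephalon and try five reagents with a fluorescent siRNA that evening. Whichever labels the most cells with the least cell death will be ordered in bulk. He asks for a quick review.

This comparison would rank the reagents mainly on neurons. Some neurons in rat dorsal telencephalon express A2B5, and they account for about three quarters of a fresh sort, so the winner need not suit progenitors.

He should first give the cells seven days and two passages on fibronectin/laminin, feeding with DMEM-F12, Bottenstein–Sato additives and 10 ng/mL bFGF. That leaves progenitors with no neurons detectable by βIII-tubulin staining. I recommend moving all five transfections to the end of that week and basing the order on those results.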